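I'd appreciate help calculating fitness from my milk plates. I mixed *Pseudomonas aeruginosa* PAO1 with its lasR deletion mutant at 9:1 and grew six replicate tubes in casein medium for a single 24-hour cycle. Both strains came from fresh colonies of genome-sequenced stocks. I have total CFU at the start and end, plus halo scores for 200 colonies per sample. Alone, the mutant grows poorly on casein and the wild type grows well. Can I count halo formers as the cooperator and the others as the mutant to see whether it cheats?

Yes, halo scoring suits this experiment. It becomes unreliable when populations evolve on casein over many transfers, giving rpoS mutants time to arise and spread. Those cells clear milk while exploiting the aminopeptidase that others secrete. You mixed two verified strains for one growth cycle, so new mutants will be too rare to affect your counts, and the halo simply distinguishes the strains you added.

For each sample, multiply total CFU by the halo-negative fraction to obtain the mutant count. The remainder is wild type. For each strain in each tube, calculate m = ln(final CFU/initial CFU)/24 hours, using the measured starting counts. Relative fitness is then w = m(mutant)/m(wild type).

Treat the six tubes as your replicates, and report mean w with a confidence interval. Show the starting and final mutant frequencies as well, since a cheater's advantage depends on how common it is. You already know that the mutant does badly by itself, so a w convincingly above 1 supports calling it a cheater under these conditions.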